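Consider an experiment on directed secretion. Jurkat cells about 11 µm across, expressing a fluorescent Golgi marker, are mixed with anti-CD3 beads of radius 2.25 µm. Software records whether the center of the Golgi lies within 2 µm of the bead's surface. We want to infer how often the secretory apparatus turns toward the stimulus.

Jurkat cells can engulf these beads, which changes how much cytoplasm surrounds them. Ignoring the nucleus, chance proximity is P = V(shell within cell)/V(available cell), where the shell extends 2.25–4.25 µm from the bead's center.

Outside, little of the shell overlaps the cell, giving roughly 3–5%. Just inside, much does, giving 20–40%. For engulfed fraction f, the baseline is approximately 0.04(1 − f) + 0.3f. Uptake alone thus mimics reorientation.

Since f is unknown until counted in membrane-labeled stacks, make it zero: stimulate on flat glass and score Golgi centered at that surface in both side views.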